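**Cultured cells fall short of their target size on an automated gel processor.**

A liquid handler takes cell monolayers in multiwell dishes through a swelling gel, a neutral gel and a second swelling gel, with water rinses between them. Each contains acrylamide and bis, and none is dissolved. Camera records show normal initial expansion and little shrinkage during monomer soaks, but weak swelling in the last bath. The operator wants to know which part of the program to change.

This pattern can arise when successive gels become chemically joined. Bis that has reacted at only one end leaves a vinyl group on the network, and the following polymerization builds it into new chains. Extra rinse cycles cannot remove it.

**Remedy:** Insert this sequence after the first expansion and again after the neutral gel sets.

1. Dispense fresh 0.2% ammonium persulfate and 0.2% TEMED in pure water through lines free of monomer. The radicals consume the leftover groups.
2. Shake gently at 37 °C for 2.5 hours.
3. Rinse with water for 30 minutes at 37 °C and another 30 at room temperature to prevent premature gelation.

**Verification:** The size of the benefit is not established, so keep some wells on the old program. Compare final swelling, distortion and label brightness.

**If the fault persists:** Poor sodium acrylate or excess cross-linker can also limit swelling. Try the treatment before lowering bis, which can leave gels too fragile to handle. Inadequate stabilization is unlikely here, because the samples hold their size during the soaks.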